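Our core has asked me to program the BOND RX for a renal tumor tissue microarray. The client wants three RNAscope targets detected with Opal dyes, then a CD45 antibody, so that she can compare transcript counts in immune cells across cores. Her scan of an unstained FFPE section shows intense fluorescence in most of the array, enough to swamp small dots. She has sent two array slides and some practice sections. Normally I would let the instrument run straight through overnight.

I need to split this run after AMP3, ahead of the first HRP dispense, and photobleach during the break. Bleaching before loading would be more convenient, but it weakens staining, presumably through alkaline damage to the RNA, and she would get undercounts. Bleaching after unloading endangers the dyes. At the break, the finished amplification trees are sturdy enough, and neither enzyme nor fluorophore has arrived.

The first program will cover standard pretreatment, hybridization and AMP1–3, with the kit's peroxide block left where it is. I will remove the slides, dip them in PBS and lay them in a transparent tray of freshly mixed PBS containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide. They get 30 minutes on a white lightbox, then generous sterile deionized water and wash buffer rinses. The second program will develop each channel, stain CD45 and counterstain.

Nobody has shown that this timing is lossless. I will therefore run POLR2A and dapB on adjacent practice sections, with and without bleaching, at matched exposures. Background should drop and dapB stay empty. Fewer POLR2A spots would mean cutting the bleach time.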